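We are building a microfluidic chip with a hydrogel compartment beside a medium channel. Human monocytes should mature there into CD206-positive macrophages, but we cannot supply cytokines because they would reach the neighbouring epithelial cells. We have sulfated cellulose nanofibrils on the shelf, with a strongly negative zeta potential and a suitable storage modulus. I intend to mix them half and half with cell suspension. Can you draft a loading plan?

Replace the sulfated stock with phosphorylated nanofibrils. Zeta potential and modulus will not predict induction: sulfate leaves most cells CD206-negative, whereas phosphate can make most positive, and carboxylate falls between them. Also drop the half-and-half mixing, which thins the matrix. Blend 950 µL of sterile 0.5% phosphorylated gel with 50 µL of 10× PBS, fold in 50 µL of concentrated monocytes, and load. Performance under perfusion is unestablished, so compare day-six staining in the chip with static gel wells from the same donor before adding the epithelium.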